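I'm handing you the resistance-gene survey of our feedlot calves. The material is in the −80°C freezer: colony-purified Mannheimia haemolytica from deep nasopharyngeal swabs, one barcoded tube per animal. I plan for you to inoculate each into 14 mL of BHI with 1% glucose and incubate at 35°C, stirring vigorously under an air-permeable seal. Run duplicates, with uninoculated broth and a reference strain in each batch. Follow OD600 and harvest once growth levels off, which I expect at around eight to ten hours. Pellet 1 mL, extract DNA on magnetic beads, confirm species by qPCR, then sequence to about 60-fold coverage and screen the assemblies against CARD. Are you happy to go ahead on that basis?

The result here depends on which DNA sequences reach the pellet, so I have considered whether the culture could remove a resistance gene or introduce one from elsewhere.

With 1% glucose, Mannheimia may acidify the broth even when aerated, and viability can fall after growth stops. That would matter for susceptibility testing or preparing live stocks, but recently dead cells still contain their genes. Harvesting as the OD levels off leaves little time for extensive lysis, and 1 mL of dense culture should provide ample DNA. It also evens out coverage, because fewer chromosomes are partway through replication.

Growth without antibiotics could allow a resistance element to be lost. However, much of the resistance in this species sits on chromosomally integrated elements, and native plasmids are unlikely to disappear from most of the population in one short culture. Adding selection would instead exclude the susceptible isolates that the survey needs to count.

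A contaminant could contribute both turbidity and resistance genes, and a positive species qPCR would not exclude it. Still, the stocks are colony-purified, the blanks and reference strain would expose batch contamination, and substantial mixtures should be evident in the assemblies. Trace DNA from the broth should be negligible beside that of a dense pellet. Sixty-fold coverage is adequate for detecting genes, even where repeats break up their surroundings. The findings will describe known resistance genes in each stored isolate, rather than everything each calf carries, which is a reasonable scope for this collection.

I am fairly confident that none of these risks would materially distort the survey, so I am happy to go ahead as planned.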